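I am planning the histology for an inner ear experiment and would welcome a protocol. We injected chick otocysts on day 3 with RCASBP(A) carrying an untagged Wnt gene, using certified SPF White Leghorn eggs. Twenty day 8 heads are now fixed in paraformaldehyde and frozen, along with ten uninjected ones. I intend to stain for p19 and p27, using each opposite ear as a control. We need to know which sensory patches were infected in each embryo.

Make the subgroup A envelope protein, gp85, your marker of infection. Both p19 and p27 are Gag proteins, which endogenous proviruses commonly produce together in SPF embryos. The staining ranges from broad domains to a few cells resembling a clone. Because it is local and varies within a flock, neither the opposite ear nor negative flockmates can validate a patch. Those proviruses belong to subgroup E, so a subgroup A reagent separates them from your vector.

1. Cut serial cryosections through the ears, keeping adjacent sets.
2. Stain about every fifth section of the uninjected heads for Gag to find control tissue. The chance of missing an affected flock with n embryos is (1−p)^n, where p is the fraction positive. If p is one third, four embryos miss it about 20% of the time and eight about 4%, so use all ten.
3. Titrate chicken anti-subgroup A antiserum on known infected and uninjected sections, starting at 1:5000 overnight at 4°C. Detect with fluorescent anti-chicken IgY.
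4. Include a secondary-only slide, since the embryo's own IgY can give signal.
5. Check that uninjected Gag-positive regions are envelope-negative. Support for this antiserum is unpublished and limited, so this local validation matters.
6. If the antiserum is unavailable or fails, hybridize a probe against the subgroup-specific regions of gp85 instead.
7. Stain the experimental series and call a sensory patch infected only where it shows envelope signal. Do this even if your Gag screen was negative.
8. Probe adjacent sections for the Wnt transcript, because envelope does not prove transgene expression.

For later experiments, rescreen the eggs periodically, as flocks turn over every 30–40 weeks. A tag or reporter would also simplify mapping in a new construct, provided the whole insert stays below about 2.5 kb.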